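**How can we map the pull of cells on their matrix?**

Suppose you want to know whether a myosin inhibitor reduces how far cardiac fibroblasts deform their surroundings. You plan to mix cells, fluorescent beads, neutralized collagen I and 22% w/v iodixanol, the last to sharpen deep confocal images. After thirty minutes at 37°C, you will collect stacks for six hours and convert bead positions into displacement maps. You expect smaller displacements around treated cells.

**Likely problem.** Beads report matrix deformation only when a solid network holds them, and you should expect this mixture to remain liquid. Drifting or settling beads could then produce maps unrelated to cell pulling, which no drift correction can rescue.

**Cause.** Iodixanol at just 3% prevents neutralized collagen I from setting during a normal half-hour incubation. That is known for cell-free bovine collagen at 4 mg/mL in neutral PBS. Treat other preparations as susceptible, and do not rely on more time in the incubator.

**What to do.** The most promising fix is to change the order of addition.

1. Neutralize the collagen on ice at 1x salt. Add beads and cells in medium containing no iodixanol.
2. Cast thin layers, including spares, and hold them at 37°C for 30–60 minutes. Confirm that they have set.
3. Prepare isotonic iodixanol medium with an index of 1.37–1.375. The estimate 1.335 + 0.0016 × percent iodixanol suggests starting at 22% w/v. Finish the adjustment by refractometry.
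4. Cover a spare gel with it and replace the overlay two or three times. Budget about an hour for a 1 mm layer or four hours for 2 mm, and retain iodixanol in the imaging bath.
5. Tilt the soaked spare alongside an untreated one throughout six hours. Soaking might affect the existing network, and a gel that gives way would corrupt the maps.
6. Check that the cells survive and spread, since unhealthy cells could be mistaken for inhibited ones.

**Alternative.** Covalent crosslinking of norbornene-modified collagen with thiolated gelatin works when iodixanol is required during setting. However, that mostly gelatin material would not tell you how cells deform native collagen.

**Decision.** Exclude maps from any unset sample. Run the inhibitor comparison once the spare passes both checks, using the same soak for treated and control gels.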